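When does "nothing happened" count as evidence? Consider a fungus engineered to silence several related genes. All may be suppressed in culture, while some escape inside the host plant, possibly through regulation within the family. Normal growth there cannot show that the genes are unnecessary. A negative result speaks only for the targets that an intervention actually reached.

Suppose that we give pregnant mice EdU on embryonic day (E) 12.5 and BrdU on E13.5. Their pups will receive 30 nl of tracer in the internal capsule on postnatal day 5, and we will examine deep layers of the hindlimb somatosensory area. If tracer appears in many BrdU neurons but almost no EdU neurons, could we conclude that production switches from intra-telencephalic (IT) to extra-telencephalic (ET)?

This inference also depends on complete reach. The parts correspond in logic, though not in mechanism.

| Fungus | Cortex |
|---|---|
| Silencing construct | Small tracer injection |
| Whole gene family | All subcortically projecting neurons |
| Genes that escape | Neurons that go untraced |
| "The family is dispensable" | "The first cohort is IT" |

We could not conclude it. Small capsule injections label mainly E13.5 neurons and almost none from E12.5. The earlier cells lack callosal label as well, and may be a TLE4-positive layer 6 population. Awarding them IT status by default can put the classes in the wrong order.

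**What to do instead**

Identify IT cells by the axons that they send into the corpus callosum while immature. Saturate that tract with 0.5% fluorescent cholera toxin B on postnatal day 5, because pruning later cuts layer 6 labelling to about a third. On day 10, in the opposite hemisphere, divide callosally traced neurons by all birth-dated excitatory neurons for each layer and date. Include E14.5, which supplies most layer 5 IT cells. List neurons missed by both routes separately, and stain them for TLE4.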